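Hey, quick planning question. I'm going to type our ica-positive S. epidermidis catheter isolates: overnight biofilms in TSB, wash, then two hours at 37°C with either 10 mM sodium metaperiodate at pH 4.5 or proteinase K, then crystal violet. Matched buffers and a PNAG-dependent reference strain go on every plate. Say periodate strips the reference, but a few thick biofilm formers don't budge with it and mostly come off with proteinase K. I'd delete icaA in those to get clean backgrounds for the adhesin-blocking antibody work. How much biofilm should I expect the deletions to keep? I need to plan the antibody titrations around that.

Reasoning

The usual reading would be that these are protein-dependent biofilms, so the deletions should keep most of their biomass. S. epidermidis can certainly build those with Aap or Embp. But that prediction requires periodate resistance to mean that PNAG is dispensable, so I want to check that step.

Your matched buffers account for acid and washing effects, and stripping the reference shows the reagent is active. Neither shows that it can disperse a much thicker matrix. Periodate cuts between neighboring hydroxyl-bearing carbons, which in PNAG means C3 and C4. That opens the sugar ring while leaving the 1,6-linked chain connected. A dense biofilm could therefore be oxidized and stay put, especially if the reaction is incomplete. Labs get mixed results on this, and some find that periodate reliably strips PNAG-dependent biofilms. The resulting aldehydes might even link to nearby amines, and crystal violet would still stain what remained.

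Does proteinase K settle it? It shows that proteins are needed to hold the biofilm together or onto the plastic. A PNAG-rich layer anchored by proteins could come off just as well, so both components may be essential. Since your candidates are ica-positive and particularly thick, abundant PNAG is a plausible explanation for the resistance itself. Deleting icaA also removes the polymer from the start, which is a different test from damaging it in a finished biofilm.

So I wouldn't count on the deletions keeping much. I think there is a substantial risk, probably better than even, that they lose most of their biomass and leave only a thin attached layer, though these treatments can't give you a percentage. Before making them, test the candidates and your reference with dispersin B, which hydrolyzes the PNAG backbone, including it during growth. Take forward isolates that still form thick biofilms, and set the antibody titrations from each mutant's measured baseline.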